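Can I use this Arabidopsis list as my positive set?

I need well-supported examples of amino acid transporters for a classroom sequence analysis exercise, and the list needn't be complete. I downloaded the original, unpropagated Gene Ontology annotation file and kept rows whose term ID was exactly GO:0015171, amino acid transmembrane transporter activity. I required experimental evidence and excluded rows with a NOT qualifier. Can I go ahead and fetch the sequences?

Best answer: People usually collect a term plus its descendants, which can import false labels through a wrong is_a link regardless of evidence quality. That is how glutamate-gated ion channels end up among amino acid transporters in the 2025-03-16 release, and why descendant definitions need checking.

You matched one exact ID in unpropagated annotations, so none of your labels depends on a link between terms. There is no branch to remove. You will miss transporters annotated only to narrower terms, which your exercise allows. Deduplicate the proteins and fetch their sequences.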